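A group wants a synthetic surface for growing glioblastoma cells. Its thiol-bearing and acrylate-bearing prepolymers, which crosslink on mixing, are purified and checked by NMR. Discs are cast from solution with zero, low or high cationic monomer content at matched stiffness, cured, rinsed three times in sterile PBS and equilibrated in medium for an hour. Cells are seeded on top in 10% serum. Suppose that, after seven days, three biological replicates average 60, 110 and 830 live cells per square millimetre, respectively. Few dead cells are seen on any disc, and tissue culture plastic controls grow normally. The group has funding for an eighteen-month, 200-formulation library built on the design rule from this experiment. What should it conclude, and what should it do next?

It is tempting to read this as charge promoting growth, and that is plausible, since cationic surfaces adsorb serum proteins and hold cells. But do the cells thrive on the high-cation discs, or does something harm them on the others?

Stiffness is matched, so we can drop that. Normal growth on plastic clears the cells and medium, and a roughly fourteenfold difference is unlikely to be counting noise. Toxicity from the cation itself would give the opposite trend.

What else changes with that monomer? Thiols add to acrylates through the thiolate, and I know that amines catalyse this reaction and that nearby positive charge favours thiolate formation. So the monomer may also control how completely the discs cure. The zero and low discs could retain more unreacted acrylate and unattached prepolymer, and acrylates are toxic to cells.

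Does anything exclude that? The NMR describes the ingredients before curing. Matched stiffness argues against a grossly failed network, but a toxic amount of residue need not shift the modulus, especially if the recipes were tuned to match. Three rinses and an hour in medium may leave slowly diffusing material, including any casting solvent, to emerge over a week. The plastic controls never met it. Even the scarcity of dead cells is weak comfort, because cells killed on the first day would detach and be gone by the seventh. This explanation survives, and it would turn the library into an eighteen-month screen of curing efficiency.

We can separate the two by exposing cells to the discs without asking them to attach. I would suspend freshly prepared discs of each formulation above cells seeded on plastic, with disc-free wells alongside, and count at one and seven days. In parallel, I would repeat the original seeding on discs whose leftover acrylates have been capped with a small neutral thiol before exhaustive extraction.

If the suspended discs are harmless and the ranking survives cleaning, charge is a credible rule. I can't say that toxicity is the likelier cause, but it is a substantial risk, so hold the library until that short experiment is read.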